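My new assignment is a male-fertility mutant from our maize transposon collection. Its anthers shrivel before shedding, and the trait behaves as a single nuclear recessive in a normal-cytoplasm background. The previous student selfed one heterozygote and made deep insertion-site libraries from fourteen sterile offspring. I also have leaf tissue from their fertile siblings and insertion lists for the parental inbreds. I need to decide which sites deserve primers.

Can I require the insertion in all fourteen? I would hesitate with CMS-S restorers, where only restored pollen functions and each cross picks up fresh mutations that imitate the original. Here the cytoplasm is normal and the trait is recessive sterility. A new sterility mutation gains no advantage in pollen, and a single new recessive copy at another locus would not show. Every sterile sibling should be homozygous for the same allele, so I will use the ordinary filter.

I will check library coverage, subtract the inbred sites, and keep insertions shared by all fourteen, resolving weak calls by PCR. An unlinked insertion heterozygous in the selfed parent survives with probability (3/4)^14, about 2%. I must not subtract sites found in fertile siblings, since two thirds of those plants should be heterozygous.

Next I will assay both the insertion and the intact allele, expecting insertion homozygotes only among the steriles. A verified sterile noncarrier counts against a site. Recombinants can then separate linked survivors, and an independent allele that fails to complement will confirm the gene.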